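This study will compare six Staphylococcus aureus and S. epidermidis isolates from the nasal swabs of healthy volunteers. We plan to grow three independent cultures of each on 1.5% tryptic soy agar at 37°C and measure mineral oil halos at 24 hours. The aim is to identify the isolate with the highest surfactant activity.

Halo size and drop spreading will be joint outcomes, because on this medium an S. aureus strain that trails S. epidermidis by halo can yield the most active extract.

Unsprayed 18-hour colonies will be rinsed and vortexed for 10 seconds in 500 µL of sterile water. We will measure 20 µL drops after one minute on Parafilm M, against water and 1% SDS, scoring wider drops as more active. Each outcome will get its own ranking. If the order reverses beyond replicate error, we will report both leaders, each with its assay.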